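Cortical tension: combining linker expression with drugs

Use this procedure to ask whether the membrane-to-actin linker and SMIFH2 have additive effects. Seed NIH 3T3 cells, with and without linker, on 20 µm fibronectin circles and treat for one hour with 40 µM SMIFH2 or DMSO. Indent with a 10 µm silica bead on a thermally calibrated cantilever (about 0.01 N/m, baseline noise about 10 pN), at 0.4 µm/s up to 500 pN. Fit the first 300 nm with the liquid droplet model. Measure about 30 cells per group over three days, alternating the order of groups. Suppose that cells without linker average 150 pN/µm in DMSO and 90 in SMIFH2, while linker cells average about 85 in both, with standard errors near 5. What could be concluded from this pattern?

Three groups land near 85–90 pN/µm, so let's first ask whether that is simply the lowest value we can measure. In the droplet model, force is roughly tension times indentation times a geometric factor, about 6 to 20 depending on the formulation and cell radius. At 85 pN/µm and 300 nm, we get roughly 150–500 pN against 10 pN of noise. If the effects added, the combined group would sit at 25 pN/µm, still giving roughly 45–150 pN, with many points along each curve to fit. The cantilever is soft enough to register this while remaining stiffer than the cell. An instrument floor would need to be several times higher than these numbers suggest, so we would see a further drop.

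Now we can size the interaction. SMIFH2 lowers tension by 60 ± 7 pN/µm without linker and by about 0 ± 7 with it, a difference of 60 ± 10. Even if the effects combined proportionally, we would expect about 51 pN/µm, well below 85. Our data leave room for a drug effect of only about 14 pN/µm in linker cells.

The other question is what the drug is hitting. At 40 µM, SMIFH2 can inhibit myosins as well as formins. That leaves the measured interaction intact, but it limits how specifically we can name the mechanism.

We can conclude that the effects are not additive: the linker lowers cortical tension by about 43%, and SMIFH2 then produces no detectable further decrease. This is consistent with both acting on the same tension-generating component, with the linker having already removed the SMIFH2-sensitive part. Attributing that part specifically to formins would take an independent perturbation, such as formin depletion.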